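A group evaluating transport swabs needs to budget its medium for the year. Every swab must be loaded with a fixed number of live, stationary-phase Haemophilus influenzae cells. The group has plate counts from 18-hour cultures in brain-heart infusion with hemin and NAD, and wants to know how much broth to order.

Broth volume equals required CFU divided by harvest CFU/ml. That denominator equals cells produced per millilitre times the fraction surviving. Growth acidifies the broth, so extra starting base should aid survival, provided growth tolerates it. H. influenzae grows well from pH 9.0, giving roughly quadruple the 18-hour count of pH 7.5 and thus needing a quarter of the volume. Because evidence across strains is lacking, first plate 18-hour cultures started at 7.5, 8.5 and 9.0, without added ornithine, on three days. Budget from the condition with the highest count.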